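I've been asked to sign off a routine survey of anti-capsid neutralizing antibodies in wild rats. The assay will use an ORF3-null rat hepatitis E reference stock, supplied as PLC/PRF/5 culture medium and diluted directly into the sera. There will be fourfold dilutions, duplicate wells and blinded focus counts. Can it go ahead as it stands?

The plan relies on indirect evidence that its target lies open. If an outer layer survives, whatever is inside responds too little, with no sign of trouble. Acid treatment kills *Staphylococcus aureus* completely, for instance, yet yields far fewer identified peptides than beating with beads, possibly because the wall is only partly broken.

Our indirect evidence is the missing ORF3, and our outer layer would be host membrane. If it remains, antibodies won't reach the capsid and we'll undercount exposed rats.

With genotype 3c virus, the knockout does leave PLC/PRF/5 cells enveloped, in nearly wild-type amounts by RNA. I can only suspect that of rat virus, so I want a pilot first. One aliquot gets 1% sodium deoxycholate for 2 hours at 37°C and then 50 kDa ultrafiltration, and another gets mock treatment. I'll titrate both and test equal infectious doses with known positive and negative sera. We'll strip the survey stock unless untreated virus proves equally neutralizable and already dense on an iodixanol gradient.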